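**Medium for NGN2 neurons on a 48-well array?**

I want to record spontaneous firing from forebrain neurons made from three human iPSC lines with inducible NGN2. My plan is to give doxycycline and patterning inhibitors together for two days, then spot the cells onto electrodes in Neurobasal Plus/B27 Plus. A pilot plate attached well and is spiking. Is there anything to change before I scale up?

**Best answer:** Yes, hold back the Plus medium. Freshly induced neurons still read regional cues, and Plus steers them toward a posterior identity even after forebrain patterning. They spike anyway, so your pilot cannot reassure you. Spot them in standard Neurobasal with B27 without vitamin A, and move to Plus seven days later.

Also finish patterning before doxycycline: give 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days. Few lines have been examined, so check yours for abundant FOXG1 and TBR1 and low HOXA1 two weeks after replating.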